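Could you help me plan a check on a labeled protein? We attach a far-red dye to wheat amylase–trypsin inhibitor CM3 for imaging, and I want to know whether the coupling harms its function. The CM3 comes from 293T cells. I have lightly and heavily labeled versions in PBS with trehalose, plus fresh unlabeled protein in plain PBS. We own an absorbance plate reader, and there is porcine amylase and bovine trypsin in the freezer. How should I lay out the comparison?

An inhibition value comes from the difference between an enzyme's rate with and without your protein, so labeling damage only shows if unlabeled CM3 slows that enzyme. With the two in your freezer, it may well not. Human-cell CM3 can be inactive against both, as can Pichia-made 0.19, CM1 and CM3, and insect amylase is no assured remedy. CM3 from your host can inhibit α-glucosidase, so buy that. This activity has little independent confirmation, which is why the plan includes a trial plate.

First, move all three samples into 100 mM phosphate, pH 6.8, removing free dye and trehalose. The sugar could interfere and pass for a labeling effect. Remeasure protein, correcting for the dye's absorbance.

Second, make up yeast α-glucosidase in the same buffer, starting near 0.1 U/mL and adjusting for straight progress curves.

Third, set up the trial plate with unlabeled CM3 dilutions, acarbose, a mock purification and buffer alone. Incubate 50 µL of each with 50 µL of enzyme at 37 °C for 10–15 minutes. Start with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, reducing the concentration if needed to stay near or below Km, and record 405 nm for 20 minutes.

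Fourth, subtract the slopes of enzyme-free wells and compute I = 1 − (sample rate / buffer rate). Continue only if CM3 inhibits dose-dependently, acarbose works and the mock is inactive. Should CM3 fail, try a different α-glucosidase and examine folding by circular dichroism before blaming the preparation.

Finally, run all three samples across the range you established. Percent activity retained is 100 × IC50(unlabeled) / IC50(labeled). If the curves stop short of 50%, take 100 × I(labeled) / I(unlabeled) at a shared dose where response is roughly proportional. Any effect of the dye on immune recognition needs its own test.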